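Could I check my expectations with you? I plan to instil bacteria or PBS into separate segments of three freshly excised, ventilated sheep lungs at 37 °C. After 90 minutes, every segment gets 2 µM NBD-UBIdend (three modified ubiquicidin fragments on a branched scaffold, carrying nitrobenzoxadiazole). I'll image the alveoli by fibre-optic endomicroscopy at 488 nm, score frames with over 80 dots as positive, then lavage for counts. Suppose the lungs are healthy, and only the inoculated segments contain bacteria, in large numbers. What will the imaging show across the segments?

Let's follow a bacterium in. It lands in warm, moist alveoli and waits 90 minutes. Could it be gone before we look? Resident macrophages and antimicrobial proteins attack, but without circulation few neutrophils arrive. They would need to remove most of a large inoculum, which is unlikely so quickly. Our bacterium probably remains exposed, with its anionic envelope intact.

Now we follow the probe. Dim in water, it first meets surfactant, where NBD could brighten. To mislead us, surfactant must either capture most of the probe or create over 80 bright dots per frame. But the three cationic arms bind cooperatively to densely charged bacterial surfaces, while surfactant is mostly zwitterionic lipid and should mainly add diffuse glow. Over the next few minutes, the modified, branched peptides should survive the modest protease activity of healthy lung, and bound NBD lights up as we image.

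We therefore expect many positive frames in inoculated segments, with twinkling dots over the autofluorescent elastin network, although coverage will be patchy. PBS segments should show that network, perhaps some haze, and few or no positive frames. Lavage counts should confirm the same division in all three lungs.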